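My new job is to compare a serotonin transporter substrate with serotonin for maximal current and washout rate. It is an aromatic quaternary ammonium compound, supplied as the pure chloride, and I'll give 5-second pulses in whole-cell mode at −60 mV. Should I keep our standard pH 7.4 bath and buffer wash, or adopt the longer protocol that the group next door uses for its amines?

Timing a washout always raises the question of whether the cell keeps a private supply. A substrate that diffuses in can drift out later and bind afresh, imitating slow release. Lipophilic amines can do that, and depress the maximum from inside too. Reports conflict, so with one of those I'd check, using pH 5.5 and a direct switch into blocker.

But that rapid passage through the membrane depends on shedding a proton to become neutral. A quaternary nitrogen has no proton to shed. My compound stays charged at either pH, so there is no neutral base to shuttle in and out, and none for an acidic bath to suppress.

I'll keep the standard protocol: pH 7.4, amplitudes normalised to 10 µM serotonin in the same cell, and exponential fits to the decay in buffer.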